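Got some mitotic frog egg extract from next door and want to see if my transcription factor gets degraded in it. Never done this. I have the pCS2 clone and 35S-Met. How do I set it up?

Translate it in vitro, add a little to the extract and follow the band over time. First ask next door whether the extract is CSF-arrested or driven into mitosis with nondegradable cyclin B, because APC/C is largely inhibited in the former and active in the latter.

1. Make the protein in an SP6 TNT reticulocyte reaction, using 0.5 µg plasmid and about 10 µCi 35S-Met per 25 µL, for 90 minutes at 30°C.
2. Thaw the extract and keep it on ice. Add 100 µg/mL cycloheximide and energy mix, if it lacks them. Don't vortex or refreeze it.
3. Set up two 20 µL portions, one with 100 to 200 µM MG132 and one with matching DMSO, and preincubate for 15 minutes.
4. Add 2 µL of translation to each and incubate at 22°C.
5. Take 2 µL into 20 µL SDS sample buffer at 0, 15, 30, 60, 90 and 120 minutes.
6. Heat, run half of each sample, dry the gel and expose a phosphor screen overnight.

Loss that MG132 slows indicates proteasomal degradation. Quantify any shifted bands too, because mitotic phosphorylation can make the original band fade without any degradation. If loss stalls with a slow band left over, phosphates added by the lysate may be helping some protein escape. To check, repeat with a portion pretreated with alkaline phosphatase on beads, removing them before the assay.

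Borrow cyclin B or securin as a positive control. In CSF extract, that control needs about 0.4 mM calcium, which also triggers mitotic exit, so give it its own tube.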